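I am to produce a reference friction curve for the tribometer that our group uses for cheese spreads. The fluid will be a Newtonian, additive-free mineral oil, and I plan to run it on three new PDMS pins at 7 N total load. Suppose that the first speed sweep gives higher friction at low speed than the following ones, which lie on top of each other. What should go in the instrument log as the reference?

My instinct is to call that first sweep running-in and drop it. Is there any reason not to?

I would have one if I were loading a spread. In model rennet casein and palm fat spreads on PDMS, the boundary peak becomes lower and narrower after one sweep, by an amount that depends on the recipe. Unless the pins are responsible, only the first sweep represents the intact spread, and dropping it loses the measurement I came for.

But my sample is a plain Newtonian oil. It has no droplets, gel or other structure for sliding to alter, so it is the same liquid on every pass. The pins, meanwhile, are new. An early change that then settles belongs to the contact, and I don't need to know exactly what happens at the rubber surface to decide what to log. The settled curve is the one my colleagues will want to reproduce.

My procedure will be as follows.

1. I will clean the surfaces, mount the pins, add the oil and let it reach the test temperature, since its viscosity depends on temperature.
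2. I will set the load to 7 N and sweep over our normal speed range until consecutive curves overlap.
3. I will mark the initial high sweep as running-in and exclude it from the average, while leaving it in the raw file.
4. I will record three settled sweeps and average their friction coefficients at each speed.
5. I will repeat the measurement with two more loadings of oil, then calculate the mean and standard deviation across the three loadings.
6. I will write down the oil grade, temperature, load, speed range and conditioning, so that someone else can repeat the run.

The reference in the log will be the mean of the settled sweeps, with the first one discarded.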